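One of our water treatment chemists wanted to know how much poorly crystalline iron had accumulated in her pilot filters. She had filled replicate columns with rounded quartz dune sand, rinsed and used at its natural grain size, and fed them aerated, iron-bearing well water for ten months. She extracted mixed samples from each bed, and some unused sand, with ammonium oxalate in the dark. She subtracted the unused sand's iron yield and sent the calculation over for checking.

Nearly anyone would begin by deducting the unused sand, and here that is correct. The deduction fails for newly crushed silicate rock, whose initial extractability, probably a product of grinding, declines as water passes through. In that setting a falling background is confounded with a growing deposit. Her grains are natural dune quartz that never went through a mill. Quartz contributes almost nothing to oxalate, and any small iron background comes mainly from old coatings that should persist in aerated well water. The unused sand is thus a sound baseline.

The check is just arithmetic. Iron per filter equals the blank-corrected extract molarity times the extract volume, times the ratio of bed dry mass to subsample dry mass. The same calculation for an equal mass of unused sand gives the amount to deduct. She should average the differences across filters and quote their spread.

She can report the result as oxalate-extractable iron accumulated over ten months, the usual estimate of poorly crystalline iron deposits. Her approach needs no change.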